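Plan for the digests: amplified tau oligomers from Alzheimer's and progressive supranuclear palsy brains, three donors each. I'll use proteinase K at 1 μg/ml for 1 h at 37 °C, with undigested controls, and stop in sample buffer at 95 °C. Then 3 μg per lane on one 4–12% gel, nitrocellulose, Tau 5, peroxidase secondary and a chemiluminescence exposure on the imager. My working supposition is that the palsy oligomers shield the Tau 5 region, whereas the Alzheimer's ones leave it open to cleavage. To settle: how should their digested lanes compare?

Let's follow the Tau 5 epitope, in the middle of tau, because that is all we see. If proteinase K cuts through it, we lose the signal even when other parts survive. If it is shielded, it stays on whatever remains after the exposed ends are trimmed.

Next we add sample buffer, where SDS could unfold protected tau while the protease is still active. To erase the difference, that burst would have to destroy most of the shielded epitope, which is unlikely with only 1 μg/ml enzyme and prompt heating to 95 °C.

Then we run and transfer. Peptides of a few kilodaltons could run off or pass through nitrocellulose, but nearly all the protected material would have to be that small, and limited digestion of a shielded assembly should leave larger pieces. Finally, exposure could hide faint bands or merge strong ones. All lanes share one membrane and exposure, with undigested references, so this could blur fine detail but would hardly create a strong contrast between diseases.

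So, on this supposition, we expect the digested palsy lanes to retain clear Tau 5 bands, probably including shortened fragments, and the Alzheimer's lanes to be faint or blank, with both undigested sets staining strongly.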